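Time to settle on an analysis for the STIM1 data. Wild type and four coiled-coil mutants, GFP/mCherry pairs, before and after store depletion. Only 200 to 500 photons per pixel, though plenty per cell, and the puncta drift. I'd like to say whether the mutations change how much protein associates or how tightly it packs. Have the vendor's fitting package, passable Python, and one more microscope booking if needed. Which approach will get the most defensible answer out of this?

Use a global two-component fit to decays pooled per cell. At 200 to 500 photons, a pixel gives you a mean lifetime but can't separate interacting fraction from FRET efficiency. Pooling can, and it makes drift largely irrelevant.

1. Export the raw decays and sum within cell masks, aiming for 100,000 photons or more. If you saved individual frames, segment puncta in short time blocks and pool punctate and diffuse regions separately, without tracking.
2. Fit each construct's own donor-only cells with a measured instrument response to fix its unquenched decay. A mutation far from the tag can shift GFP's lifetime even when the protein behaves normally, and a shared wild-type reference would misread that as changed association or packing. How often this happens is unknown, so check all five. If GFP needs two components, carry both forward.
3. Fit by reconvolution with Poisson maximum likelihood. Compare a model with one shared transfer rate (k = 1/τshort − 1/τdonor) and free fractions per cell against one where that rate varies by construct and store state. SciPy handles this, with the vendor's package as a cross-check.
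4. Get confidence intervals by resampling experiments, then cells, keeping before and after measurements paired. Fraction and lifetime trade off, so simulate both kinds of change at your photon counts to check that you can distinguish them.
5. Plot per-cell phasors. If their donor-only points coincide, constructs along one line from that point suggest changing fraction, while different directions suggest changing efficiency.
6. Plot fraction against mCherry intensity and compare constructs at matched expression and acceptor-to-donor ratio.

A changed amplitude with a stable transfer rate supports altered association. Report it as an apparent fraction, since dark mCherry and GFP-GFP pairs go uncounted and STIM1 is already dimeric at rest. A changed rate supports altered arrangement, but doesn't prove tighter packing, because orientation and the number of nearby acceptors also matter. If the models are indistinguishable, report the mean lifetime change from each construct's own baseline and leave the mechanism open.

Run this before using your booking. Then spend it on missing controls, especially donor-only cells for all five constructs alongside their FRET pairs, before and after depletion, and a GFP-mCherry tandem, plus an acceptor titration of wild type and your most informative mutant.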